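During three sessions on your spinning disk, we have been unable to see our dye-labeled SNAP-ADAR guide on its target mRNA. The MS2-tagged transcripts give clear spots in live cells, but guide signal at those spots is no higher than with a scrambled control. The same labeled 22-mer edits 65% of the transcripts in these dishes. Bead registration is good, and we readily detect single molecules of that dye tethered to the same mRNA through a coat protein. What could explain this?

Most likely the guide doesn't stay on the mRNA long enough to see. Editing is permanent, so brief visits can edit 65% of transcripts while only a tiny fraction carry a guide at any moment. Your tethered dye shows that detection works for a stably bound molecule, and registration is fine.

Background is the next suspect. Free and endosomal guide can swamp one dye per transcript in a way your coat protein control may not reproduce. Image that control with scrambled labeled guide in the same cells. If its spots vanish, lower the guide dose five- to tenfold. It is also possible that the dye is cleaved off, or that an unlabeled fraction does the editing, so check guide purity and look for fluorescent SNAP-ADAR conjugate on a gel of the lysate.

For the next session, image about 3 to 6 hours after transfection, while unedited target is plentiful. Use 20 to 50 ms exposures, simultaneously in both channels if possible, and average the guide signal over hundreds of tracked MS2 spots against nearby background and scrambled controls.

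The best positive control is a reporter with 12 to 24 tandem guide sites, which multiplies occupancy. A longer or LNA-containing guide should also stay longer, though it changes the kinetics. If only these give signal, low occupancy is your likely answer.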